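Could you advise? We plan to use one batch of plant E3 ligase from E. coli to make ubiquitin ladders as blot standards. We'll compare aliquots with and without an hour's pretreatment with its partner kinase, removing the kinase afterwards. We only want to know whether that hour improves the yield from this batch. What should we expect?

The gain could be small, as with any addition to material that may have its own share already. Immune cells fed a self protein can stimulate T cells little better than unfed ones do, probably because they already display their own copy. Your ligase may likewise come phosphorylated and active, probably thanks to bacterial kinases. To learn whether it needs phosphate, you would have to compare as-purified, dephosphorylated and rephosphorylated protein.

But your decision concerns this batch as it stands, and any phosphate it carries will be there in production too. A small gain would be the correct answer. Run your two arms with equal ligase, and keep the kinase step only if the extra ladder repays the hour.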